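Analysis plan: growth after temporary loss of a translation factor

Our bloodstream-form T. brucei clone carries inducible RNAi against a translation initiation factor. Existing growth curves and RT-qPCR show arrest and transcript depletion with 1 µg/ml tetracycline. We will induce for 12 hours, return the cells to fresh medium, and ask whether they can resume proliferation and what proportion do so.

The inducer dose will be fixed first, because carryover from routine induction could prolong knockdown and understate recovery. We will use doxycycline, which can wash out adequately at very low doses despite its potency. Tetracycline is reportedly less consistent, although that difference is unquantified.

Using tetracycline-free serum, we will compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with routine induction. We will adopt the lowest concentration matching full arrest in every repeat. The starting estimate, 0.3 ng/ml, rests on one VSG line and may not suit ours.

Cells induced at 3×10^5 per ml will be pelleted after 12 hours, washed in 20 ml of medium and resuspended with selection drugs but no inducer. Growth and mRNA will be followed for at least three days, allowing for an initial lag.

Tenfold dilutions plated at washout will give cloning efficiency, calculated as −ln(fraction of empty wells) divided by cells per well and expressed relative to washed, uninduced controls. Regrowth will count as reversal only if 1 µg/ml tetracycline arrests it again.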